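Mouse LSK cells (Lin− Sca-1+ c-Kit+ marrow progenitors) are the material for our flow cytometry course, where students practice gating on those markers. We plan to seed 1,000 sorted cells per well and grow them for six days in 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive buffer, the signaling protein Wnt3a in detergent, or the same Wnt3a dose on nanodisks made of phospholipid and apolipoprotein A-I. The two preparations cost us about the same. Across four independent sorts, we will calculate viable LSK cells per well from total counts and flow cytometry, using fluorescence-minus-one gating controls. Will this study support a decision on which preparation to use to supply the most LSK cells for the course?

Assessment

What your students need is a supply of living cells with the right surface markers, and that determines which complications matter. LSK markers were established for fresh marrow, and after six days in serum they no longer reliably indicate stem cell function. Sca-1, for example, can be induced on more mature cells. That would undermine a claim about stem cell expansion, but a cell that falls within the gate still serves for gating practice.

The carriers could also have effects of their own. Phospholipid and apolipoprotein A-I can alter membrane cholesterol and cell growth, while detergent can reduce viability, and Wnt3a may stay active longer in one preparation. Without carrier-only wells, you could not say why one did better. However, you will use each preparation whole, so any benefit or harm from its carrier properly belongs in the comparison. The buffer wells will show whether either is worth adding.

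Stem cell factor drives c-Kit internalization, which can dim that marker, and cultured cells can become more autofluorescent. Every well receives the same concentration, though, and your fluorescence-minus-one controls help place the boundaries. Cells too dim to gate would be of no use to the students anyway. Because you multiply the viable LSK fraction by the total count, you also avoid favoring a well with a high percentage but few cells.

Finally, four sorts give you limited precision, but testing all three conditions within each sort removes much of the variation between batches. A large, consistent advantage should be visible. A small one might be missed, but with similar costs, choosing the slightly weaker preparation would lose you very little.

Yes, I am confident that this study will support your decision. It measures the yield you need, using the preparations you would actually use, and it includes a sensible baseline. Go ahead as planned, and choose whichever gives the most viable LSK cells per well across the four sorts.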